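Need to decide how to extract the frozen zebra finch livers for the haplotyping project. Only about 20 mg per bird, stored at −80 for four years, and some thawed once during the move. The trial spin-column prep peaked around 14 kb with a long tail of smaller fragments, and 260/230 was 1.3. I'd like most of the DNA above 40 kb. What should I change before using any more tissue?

Drop the spin column, which shears DNA, and use a high molecular weight kit such as Nanobind or Monarch HMW. The tail may also reflect degradation from thawing, which no kit will reverse.

1. Practise on spare bird liver, then compare about 5 mg each from a thawed and a never-thawed sample. If only the thawed one is short, storage is your limit.

2. Cut on dry ice, pulverise frozen and disperse straight into lysis buffer with proteinase K, because liver nucleases act quickly on thawing. Using 5 to 10 mg should give several micrograms and leave a second attempt.

3. Digest at 56°C for about 45 to 60 minutes, following the kit, and include RNase A. Afterwards, use wide-bore tips and don't vortex.

4. Add an extra wash, since the low 260/230 probably reflects guanidine or glycogen. Don't overdry, and let the DNA dissolve overnight before storing at 4°C.

5. Measure by Qubit and size by Femto Pulse or pulsed-field gel, as ordinary gels don't resolve this range.

If a tail remains, Short Read Eliminator depletes fragments below about 25 kb, at some cost in yield. Gentle phenol-chloroform extraction is a good alternative if purity stays poor. For degraded birds, ask whether blood was banked, since nucleated red cells give plenty from 5 µl, or settle for 10 to 15 kb libraries.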